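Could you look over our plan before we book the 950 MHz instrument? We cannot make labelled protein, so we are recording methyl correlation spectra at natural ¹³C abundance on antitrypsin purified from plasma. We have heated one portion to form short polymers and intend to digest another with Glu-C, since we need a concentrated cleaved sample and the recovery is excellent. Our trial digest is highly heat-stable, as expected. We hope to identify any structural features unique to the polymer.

Make the comparison sample with chymotrypsin, even though you need so much material. Glu-C cleaves at P5–P4, and the resulting strand stops four residues early in sheet A. Surrounding methyls shift by up to about 0.3 ppm regardless of field or labelling, and would appear to be your unique features. Heat stability cannot exclude this. Chymotrypsin cleaves at P1–P1′ and preserves the entire strand.

1. Set aside a generous amount of the same plasma batch, which keeps variant and glycans matched. Much will be trapped as covalent complex, so measure recovery on a small scale first.
2. Combine bovine chymotrypsin with a 1.5-fold molar amount of antitrypsin and leave it overnight at 37 °C.
3. Stop the reaction with a cocktail that inhibits serine proteases.
4. Elute from an anion exchanger with 0–1 M NaCl in 20 mM Tris, pH 8.0. Choose clean cleaved fractions by SDS-PAGE and verify the cut by mass.
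5. Acquire monomer and polymer in one buffer at 328 K.

If time permits, run your Glu-C product too. Discard any supposed polymer feature that shows up only against it.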